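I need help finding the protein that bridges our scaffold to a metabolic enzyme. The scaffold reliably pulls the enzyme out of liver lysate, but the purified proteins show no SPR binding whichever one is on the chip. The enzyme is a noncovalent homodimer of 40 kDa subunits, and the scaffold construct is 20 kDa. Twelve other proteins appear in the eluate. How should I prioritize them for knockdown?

Hold the knockdowns until you know a bridge is needed. The scaffold could bind free enzyme subunits in lysate at their dimerization surface, which neither SPR orientation would have exposed.

Amine-couple the enzyme sparsely, with light activation, and note the level. Apply 10 mM glycine for 30–60 seconds, working from pH 3 toward pH 2 until the immobilized signal plateaus at half in running buffer. Then inject scaffold at 0.05–25 µM. If you couple 400 RU, about 200 should remain, giving a one-site Rmax of 200 × 20/40 = 100 RU.

Check that an unrelated analyte ignores this surface and that the scaffold ignores an unrelated acid-treated protein. Specific, dose-dependent binding means the pull-down can be explained without a bridge, although folding and cellular relevance still need testing. Evidence on how often this happens is scant, so let the chip decide.

If the signal halves and binding stays absent, start your knockdowns with proteins known to contact either partner. If it never halves, or the subunit unfolds irreversibly, direct binding remains an open question.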